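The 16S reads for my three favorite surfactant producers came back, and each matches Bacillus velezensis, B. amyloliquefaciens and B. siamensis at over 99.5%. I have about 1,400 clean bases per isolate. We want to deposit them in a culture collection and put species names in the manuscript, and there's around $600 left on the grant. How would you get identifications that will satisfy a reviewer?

I'd sequence all three genomes, since 16S can't separate this group. Bacterial genome services typically charge about $100 to $200 per isolate, which should fit your budget.

1. Streak each isolate to purity and freeze stocks, using the same clone for sequencing and deposit.
2. Get a quote including extraction and assembly. Illumina or current Nanopore sequencing at about 50-fold coverage is plenty. If extracting DNA yourself, use young cultures and lysozyme.
3. Check the assemblies with CheckM, aiming for over 95% completeness and under 5% contamination, and confirm that they match your 16S reads.
4. Submit them to the free TYGS server for a tree and digital DNA-DNA hybridization (dDDH) values, then calculate average nucleotide identity (ANI) with JSpeciesWS. Use type strains, because many database genomes in this group are mislabeled.
5. Assign names at over 70% dDDH and 95 to 96% ANI. Report values against all three species, with your genome accessions.

If quotes run too high, Sanger sequence gyrA and rpoB and build a concatenated tree with the type strains, which satisfies many applied journals.

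Contact the collection now about fees and paperwork, as accession numbers can take weeks to months. Meanwhile, run the genomes through antiSMASH to add their lipopeptide gene clusters to the paper.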